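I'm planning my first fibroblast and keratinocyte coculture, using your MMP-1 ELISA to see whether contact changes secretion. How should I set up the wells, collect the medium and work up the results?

Set up four conditions: fibroblasts alone, keratinocytes alone, both mixed, and both separated by a 0.4 µm insert. Mixed versus separated is your test of contact or close proximity, since inserts still allow soluble signals through. In 12-well plates, start with about 50,000 of each cell type, keeping each type's number and the total medium volume the same across conditions. Use triplicate wells and three independent experiments, with a medium blank and fibroblasts given 1 ng/mL IL-1 beta as a positive control.

Let the cells attach overnight, rinse, and move everything into the same serum-free or low-serum medium. Keep calcium constant because it drives keratinocyte differentiation. Omit hydrocortisone during collection if the cells tolerate it, since it suppresses MMP-1, and omit or standardize EGF, which can raise it.

Collect at 24 and 48 hours from separate wells, pooling both compartments of insert cultures and recording the volume. Spin at about 1,000 g for 10 minutes at 4 °C and freeze single-use aliquots at minus 80 °C. Photograph the wells and check cell numbers and viability, using keratin and vimentin staining in parallel wells to estimate each population.

Before committing a whole ELISA plate, try a coculture sample neat and at 1:10 and 1:100, as levels can be high. Run standards and samples in duplicate, fit a four-parameter logistic curve, correct for dilution and the medium blank, and multiply by volume to get nanograms per well. Check the kit insert for which forms it detects, since MMP-1 protein does not necessarily mean active enzyme.

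Compare each coculture with the sum of the two monocultures, then mixed with separated, using log-transformed experiment means in a paired analysis. Report cell counts alongside, because dividing by total cells or protein misleads when the two types secrete unequally. If mixed wells differ, repeat with the insert positions swapped to check for a growth surface effect, and use RT-qPCR on sorted cells to identify the source.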